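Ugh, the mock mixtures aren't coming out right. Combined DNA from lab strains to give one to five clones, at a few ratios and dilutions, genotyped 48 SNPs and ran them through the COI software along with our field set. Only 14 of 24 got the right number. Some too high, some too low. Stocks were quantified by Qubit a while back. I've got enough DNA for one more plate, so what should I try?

Hold the plate and reanalyse first, because my best bet is that the software is being given mixtures that don't fit its assumptions. It treats clones as unrelated draws from a population with your field allele frequencies, and lab strains aren't, which can push estimates either way. Use the strains' known genotypes to write out the perfect calls for each mixture and run those with the field set. If they come out wrong too, more pipetting won't help. Judge the assay on its SNP calls, and test the software on mixtures simulated from field frequencies.

Next, compare the observed calls with the expected ones. Missing minor alleles in skewed or dilute mixtures point to dropout, which lowers the count and needs more template. If the same strain keeps disappearing, suspect its stock concentration, since Qubit includes any human DNA and stocks change in storage. Unexpected mixed calls, especially in single strains, point to a loose calling threshold or a contaminated stock. Tighten the threshold or drop SNPs that misbehave throughout, and replace any stock that is consistently mixed. Also check that no two strains are near twins, such as 3D7 and NF54 or Dd2 and W2. If you use THE REAL McCOIL's categorical method and get high counts with few or no mixed calls, a generous ceiling (maxCOI) may be inflating them. Compare lower ceilings that still cover your mixtures and field samples, keeping the starting value (M0) within each.

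Before making new mixtures, requantify the stocks by qPCR for a single-copy parasite gene and dilute them freshly in low-bind tubes, pipetting at least 2 µL. Assuming room for 24 samples again, I'd run the five strains alone, equal mixtures of two, three, four and five in duplicate, and one pair at 80:20, 90:10 and 95:5 in duplicate, all at about 1,000 genomes per reaction or more. Use the remaining five places for the equal pair at 100 and 10 genomes in duplicate, and a blank.

Even good data from 48 SNPs will often confuse four clones with five, so score how many land within one of the truth. If the higher counts stay unreliable, report the field samples as one, two, or three or more clones.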